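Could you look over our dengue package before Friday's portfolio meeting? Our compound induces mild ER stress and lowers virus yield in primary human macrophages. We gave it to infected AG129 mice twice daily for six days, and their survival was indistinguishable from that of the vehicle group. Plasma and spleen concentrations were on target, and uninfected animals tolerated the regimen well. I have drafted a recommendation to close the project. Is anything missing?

Survival in AG129 mice shows only what a drug can do without type I and II interferon receptors. An ER stress inducer may need that signaling, so your result could be a false negative despite good exposure. Hold the recommendation until you have made one comparison.

Grow bone marrow-derived macrophages from AG129 and wild-type mice. Infect them under matched conditions, with vehicle or nontoxic drug concentrations, and measure viral RNA and infectious titer. Make sure wild-type cells yield enough virus to reveal inhibition. Calculate log10(vehicle titer / treated titer) within each genotype, then test the genotype-by-treatment interaction.

If both respond, the animal failure becomes more credible. If neither does, the effect may be limited to certain cell types. If only wild-type cells respond, report the compound as unresolved in vivo. Confirm the cause by receptor blockade, since the strains also differ in background, and continue efficacy work in human cells.

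Evidence for this kind of dependence is thin, so it justifies testing your compound further but cannot justify advancing it.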